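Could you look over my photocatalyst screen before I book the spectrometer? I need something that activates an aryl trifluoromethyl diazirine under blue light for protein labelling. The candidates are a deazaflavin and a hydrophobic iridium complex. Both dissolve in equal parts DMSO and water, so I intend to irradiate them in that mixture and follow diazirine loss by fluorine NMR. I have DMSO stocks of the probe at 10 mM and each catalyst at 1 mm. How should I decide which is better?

Change the solvent for the deazaflavin. Under illumination it oxidises DMSO to dimethyl sulfone and breaks down faster as a result, so the mixture that dissolves your iridium will understate its activity.

1. Put 980 µL of phosphate-buffered saline (PBS), pH 7.4, in a vial. Add 10 µL of 10 mM diazirine, then 10 µL of 1 mM deazaflavin. You now have 100 µM probe, 10 µM catalyst and only 2% DMSO.
2. Prepare the iridium at matching concentrations in 1:1 DMSO/water. Ideally, run each catalyst in both media. Make a dark control for every condition.
3. Seal and sparge with argon for 10 minutes, since oxygen competes for the catalyst's triplet state.
4. Irradiate at 450 nm for 1, 2, 5 and 15 minutes. Early points separate catalysts that both eventually finish.
5. Add 4-(trifluoromethyl)benzoic acid to 100 µM and record ¹⁹F spectra. This standard appears near −61.4 ppm, the diazirine near −64.2 ppm and its alcohol product near −76.6 ppm.
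6. Calculate percentage conversion as 100 × (1 − R/R₀), where R is the diazirine-to-standard integral ratio and R₀ is the dark control's ratio.

Give most weight to the medium nearest your application. If you want a single solvent, use PBS with a water-soluble iridium analogue. Should a reaction stall, compare catalyst absorption before and after irradiation, and look for dimethyl sulfone near 3.1 ppm by ¹H NMR.

Confirm your choice by labelling protein in aerated buffer, because equal conversion need not mean equal labelling. For intracellular use, also test toxicity and tolerance of 10 mM glutathione.

Evidence on the size of the DMSO penalty is thin. A 2% carryover is tolerated, but no threshold is known, so check any higher level against your buffer run.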